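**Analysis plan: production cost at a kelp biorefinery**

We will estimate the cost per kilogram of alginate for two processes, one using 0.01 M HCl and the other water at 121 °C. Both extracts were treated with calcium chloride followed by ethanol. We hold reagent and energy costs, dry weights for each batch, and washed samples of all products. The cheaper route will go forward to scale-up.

Dividing cost by calcium pellet weight is the natural first calculation, but it could make the acid route look severalfold, perhaps tenfold, too cheap. Mild-extraction pellets can be mostly non-alginate, with fucose outweighing mannuronic acid.

Since evidence is too sparse for a standard correction, we will hydrolyse both routes' precipitates alongside reference alginate and identify them by chromatographic sugar analysis. Costs will be divided by alginate mass: dry mass × recovery-corrected mannuronic plus guluronic acid fraction × 0.907. Alginate that escaped calcium and reached the ethanol precipitate will be listed separately.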